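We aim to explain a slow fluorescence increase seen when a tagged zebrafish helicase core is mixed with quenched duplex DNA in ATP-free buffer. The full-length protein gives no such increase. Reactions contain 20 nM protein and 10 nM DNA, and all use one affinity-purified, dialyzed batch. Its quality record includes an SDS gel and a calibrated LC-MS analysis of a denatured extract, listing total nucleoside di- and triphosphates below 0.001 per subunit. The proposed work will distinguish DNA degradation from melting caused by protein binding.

The work will proceed directly to those two explanations. Retained nucleotide deserves priority when a natively purified core has unknown contents, since overnight dialysis may leave it loaded even if the full-length enzyme is clean. Here the contents were measured after denaturation. The batch contributes less than one such nucleotide per 500 duplexes, so further dialysis to deplete it would serve no purpose.

Degradation will be assessed by sampling the reaction over time and resolving the labeled strand on a denaturing gel. Fragments that accumulate in step with fluorescence will be attributed to nuclease activity. In that event, we will assay size-exclusion fractions to see whether the activity separates from the core.

Melting will be assessed on native gels after protein removal, with an unlabeled trap strand added at the quench. A protein-free reaction will control for exchange caused by the trap. We will also measure single-strand binding across a range of protein concentrations. Intact, separated strands whose yield follows that binding will be reported as consistent with passive melting.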